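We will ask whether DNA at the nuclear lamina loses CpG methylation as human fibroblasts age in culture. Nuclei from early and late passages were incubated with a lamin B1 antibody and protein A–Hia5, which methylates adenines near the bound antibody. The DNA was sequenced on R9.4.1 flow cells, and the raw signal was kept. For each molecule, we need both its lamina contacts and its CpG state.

A quick run of Megalodon's all-context model would give its least reliable CpG calls on the very molecules that touched the lamina, because nearby 6mA shifts the current and costs that model much of its accuracy. Hidden Markov model callers tolerate the shift, even without modelling 6mA. We will therefore call CpGs with Nanopolish, scoring log-likelihood ratios of at least 1.5 as methylated and at most −1.5 as unmethylated, and dropping the rest. We will call 6mA separately with nanoHiMe in roughly 50-bp windows, then join the calls by read and position.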